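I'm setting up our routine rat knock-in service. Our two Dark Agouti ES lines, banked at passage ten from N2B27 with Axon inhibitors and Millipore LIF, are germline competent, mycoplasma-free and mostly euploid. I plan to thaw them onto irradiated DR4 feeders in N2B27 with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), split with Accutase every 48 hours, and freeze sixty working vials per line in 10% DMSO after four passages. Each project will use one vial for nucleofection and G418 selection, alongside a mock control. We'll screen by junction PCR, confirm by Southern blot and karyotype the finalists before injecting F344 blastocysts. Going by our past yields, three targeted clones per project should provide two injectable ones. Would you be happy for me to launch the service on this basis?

The cells coming out of these vials have a good history, so let's ask what will feel different when they wake up. They meet familiar N2B27, the same MEK inhibitor and the same LIF supplier. Their CHIR99021, however, now comes from Cayman, whereas their quality was established with Axon material.

Nominally it is the same molecule, and 3 µM is a standard concentration, so it may behave identically. But rat ES cells tolerate a fairly narrow range of GSK3 inhibition. Too little weakens self-renewal, while too much drives β-catenin towards differentiation genes and can disturb chromosome segregation. A difference in effective potency or impurities would act on every division for about eight days, and any variant that coped better would be frozen into all sixty vials. Those cells could still form attractive colonies, survive selection and pass both PCR and Southern blotting. We would first notice at the finalists' karyotypes, when our expected two injectable clones out of three might fail to appear.

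The remaining steps give us less to worry about. DR4 feeders resist G418, so the cells keep their support during selection, and the mock control shows whether killing works. Accutase every 48 hours suits these loosely attached colonies and limits overgrowth. Freezing in 10% DMSO is routine, and F344 blastocysts are suitable hosts for Dark Agouti cells. Four extra passages are modest in themselves, provided the medium maintains the cells as it did before. Final karyotyping protects us against injecting a grossly abnormal clone, but it cannot rescue a compromised bank shared by every project.

I would launch with one change, which is to use Axon CHIR99021 at the previously successful concentration for both banking and targeting. I cannot say that the Cayman product is worse, and it is more likely than not to be fine. However, I am fairly sure that the risk of a hidden, service-wide fall in usable clones outweighs the saving, and keeping the proven source makes our past yields a reasonable guide.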